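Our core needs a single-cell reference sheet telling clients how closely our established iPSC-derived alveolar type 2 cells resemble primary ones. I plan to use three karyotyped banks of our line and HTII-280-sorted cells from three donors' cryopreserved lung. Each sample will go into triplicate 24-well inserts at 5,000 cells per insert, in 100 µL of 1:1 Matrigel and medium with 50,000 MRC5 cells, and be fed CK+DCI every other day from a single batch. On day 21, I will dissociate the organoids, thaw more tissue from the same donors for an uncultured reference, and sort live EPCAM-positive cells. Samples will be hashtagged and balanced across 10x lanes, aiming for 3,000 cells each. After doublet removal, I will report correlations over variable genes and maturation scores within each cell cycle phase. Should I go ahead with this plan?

Clients will take this sheet as a description of the cells we supply, so what matters is whether those are still the cells I sequence on day 21. Established iPSC-derived type 2 cells are normally maintained in CK+DCI without feeders, whereas mine would spend three weeks with a tenfold excess of MRC5. The primary cells probably need that support, and sharing it looks fair. However, fibroblasts supply signals, including TGF-beta family and other growth factors, that could push our line towards a KRT8/KRT17-high transitional state with less surfactant expression. I can't be sure how strongly it would respond, but all three banks would probably drift together, and I could report a reproducible coculture effect as immaturity. Both cultured groups might even converge, flattering their correlation.

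Carryover of the fibroblasts themselves worries me less, since the EPCAM sort should remove most and collagen transcripts will expose the rest. Hashtagging and balanced lanes handle lane effects, and comparing within cell cycle phase limits the influence of proliferation. Thawing will add some stress to the uncultured reference, but using the same donors still gives me a useful view of what culture does to primary cells.

That reference does take a different route through the sorter, though. The cultured primary cells start as HTII-280-positive cells, while an EPCAM gate on thawed lung also admits airway and type 1 cells. Averaging over them would distort both the variable genes and the maturation benchmark.

I will go ahead with an added feeder-free arm from each bank, grown at our routine density with the same Matrigel and medium batch, and harvested and hashtagged alongside the rest. That arm will provide the headline comparison, with coculture reported separately. Before calculating scores, I will also restrict the uncultured reference to annotated type 2 cells, so that clients see our usual product against the right benchmark.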